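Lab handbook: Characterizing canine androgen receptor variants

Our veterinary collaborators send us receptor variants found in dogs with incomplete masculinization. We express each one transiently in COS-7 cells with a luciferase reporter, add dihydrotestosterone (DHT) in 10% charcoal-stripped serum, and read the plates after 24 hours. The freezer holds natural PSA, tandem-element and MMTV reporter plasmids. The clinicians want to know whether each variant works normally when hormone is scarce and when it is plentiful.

1. Predict responses only from the same promoter and cells. This matters most, because scaling down from 10 nM on the strength of DHT's tight binding can overestimate low-dose induction tenfold or more. PSA can be strongly induced at 10 nM yet give only one- to twofold at 1 nM, where even a healthy receptor would look inactive.

2. Pilot each reporter with canine wild type, using vehicle and 0.1 to 100 nM DHT. Findings differ between laboratories, so this pattern needs checking here. Favor two response elements plus a TATA box for low-hormone questions, since that design can respond well at 1 nM. Inspect vehicle signals too, because high background can shrink fold induction, as may happen with MMTV.

3. Add doses where the signal climbs, since tenfold spacing can skip the rise. For PSA, try 2, 3 and 5 nM, with 30 and 100 nM to seek the plateau. Fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is concentration and the slope n is free. A slope of one cannot explain a baseline-subtracted rise exceeding tenfold over a tenfold dose step.

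4. Run a 10 nM control and the tandem reporter alongside low-dose wells. If both respond, a flat result probably reflects the promoter.

5. Normalize signals to receptor protein and express them relative to vehicle-treated wild type, which preserves basal differences. Calculate 100 × (variant / wild type − 1) in vehicle and at every responsive dose, because a deficit at low doses can become a gain at high ones.

6. Confirm important variants on a natural promoter. Reporters often agree, but an effect can reverse direction.

Recalibrate whenever the cells, serum, ligand or receptor level changes. Do not assume that a dog's own genes share a reporter's threshold.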